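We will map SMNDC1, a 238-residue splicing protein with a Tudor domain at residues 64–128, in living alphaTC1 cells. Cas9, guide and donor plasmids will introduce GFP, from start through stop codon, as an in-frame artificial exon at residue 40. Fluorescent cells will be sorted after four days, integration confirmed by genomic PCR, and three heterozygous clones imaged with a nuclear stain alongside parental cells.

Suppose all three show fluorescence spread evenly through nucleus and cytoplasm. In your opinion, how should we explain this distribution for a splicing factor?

Your interpretation depends on the fluorescent product matching native SMNDC1, so consider what the edited allele encodes. The GFP exon includes its stop codon. Translation will run through roughly 40 SMNDC1 residues and GFP, then terminate, omitting the Tudor domain and everything after it. The product, roughly 31 kDa, is small enough to diffuse through nuclear pores. The premature stop may also trigger nonsense-mediated decay, making it dimmer, but sorting will select cells that still fluoresce.

Your controls would not expose this. Genomic PCR confirms integration, parental cells establish autofluorescence, and all three clones share the same design. Meanwhile, the untagged allele can supply normal, invisible SMNDC1 and keep the cells healthy. Leftover donor expressing free GFP is less likely after clonal expansion and isn't needed to explain the result.

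I would attribute the even signal to a truncated SMNDC1–GFP product behaving like free GFP. It does not report the location of full-length SMNDC1, which should be nuclear and enriched in speckles. Rebuild the donor without the stop codon, and preferably without the start codon, preserving the frame at both splice junctions. An anti-GFP blot should show about 31 kDa now and roughly 55 kDa after correction. Confirm localization by SMNDC1 immunofluorescence in parental cells.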